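A peptide solution that pipettes easily can polymerise better under light than the same peptide acidified into a gel. These peptides carry reactive tails that must line up. Suppressing their charge forces stronger assembly but can hinder the reaction, probably by giving the wrong packing.

Dried blood spots left overnight in hot guanidine release more human DNA than spots lysed for an hour, yet scarce malaria DNA can become undetectable. Nobody knows why. In both procedures, extra force improves something visible while the wanted product declines.

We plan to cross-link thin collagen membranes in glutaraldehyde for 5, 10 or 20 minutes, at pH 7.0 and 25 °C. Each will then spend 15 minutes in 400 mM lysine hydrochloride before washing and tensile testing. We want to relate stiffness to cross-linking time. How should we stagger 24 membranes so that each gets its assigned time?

Any timetable assumes that the strongest treatment is also effective, and these cases show why that needs testing.

- The concentrated quench corresponds to acidification and overnight lysis.
- Prompt stopping is the real goal, like polymer or parasite DNA.
- Complete reaction by the next day would offer false comfort, like a firm gel or abundant human DNA.

The match is one of pattern only. If the quench is slow, true cross-linking times will exceed the labels, proportionally most at five minutes.

Each mole of lysine hydrochloride adds a mole of chloride. With 15 mM glutaraldehyde in solution, colour develops fastest near 50 mM and more slowly at 200 than at 20 mM, probably owing to salt. Membranes may differ, so pilot before scheduling.

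Compare 20, 50, 100, 200 and 400 mM, plus 50 mM with 350 mM NaCl. Follow 437 nm absorbance in membrane-free solutions through the first half hour, treating the 24-hour endpoint separately. Confirm that the fastest candidate leaves stiffness stable after washing, and build its quench time into the timetable.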